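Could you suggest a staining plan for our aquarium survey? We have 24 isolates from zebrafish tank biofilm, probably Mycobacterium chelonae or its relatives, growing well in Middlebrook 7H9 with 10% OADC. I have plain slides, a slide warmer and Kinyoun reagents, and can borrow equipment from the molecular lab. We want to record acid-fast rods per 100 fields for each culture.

Add UV-C between heat fixation and staining. With heat alone, much of a broth smear rinses away, so your counts would run low. Your OADC already supplies about 0.5% albumin, which UV-C turns into an adhesive, probably by cross-linking it.

Spread 30–50 µL over a 1 cm circle, dry it completely, and heat at 65°C for 2 hours. Borrow a crosslinker and irradiate the slides, uncovered and face up, for 10 minutes at about 3.5 mW/cm². At least 4 hours under a closed biosafety cabinet's germicidal lamp also works. Then stain, treating the cells as potentially alive.

Check the exposure on one isolate first, because lamps differ and UV can weaken acid-fastness. Try several times in triplicate, giving each slide a partner shielded with dark paper. Count 100 fields at 1,000× on coded slides, and adopt the shortest time that leaves plentiful, well-stained rods.

Expect a redder background and more debris. Include uninoculated broth, since the false-positive rate is unknown.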